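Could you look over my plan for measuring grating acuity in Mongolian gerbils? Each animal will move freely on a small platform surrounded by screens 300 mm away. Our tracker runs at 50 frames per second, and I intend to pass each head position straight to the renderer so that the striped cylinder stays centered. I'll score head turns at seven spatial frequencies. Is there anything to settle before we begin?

I would low-pass filter that position before it reaches the renderer. In mice, on one four-monitor system, rapid recentering produces visible agitation and sometimes a loop in which a jerk moves the cylinder and prompts another jerk. Sudden shifts probably startle them, although tracking errors may be the actual trigger. Filtering stops that loop in mice. Whether gerbils behave likewise needs checking.

Average only the centering coordinates, leaving stripe motion and scored angles untouched. With live gerbils, log head and center positions and extend the window until any loops disappear. Twenty frames, or 0.4 seconds for you, is a reasonable value to try. Spatial frequency error is up to about offset divided by screen distance, or 3% for 9 mm.

To see whether gerbils need this, interleave repeated one-minute unfiltered, filtered and fixed-center trials in a few animals, counting startles and loops from video. If fixed-center trials look agitated, find the other disturbance first. Drop the filter if unfiltered trials are consistently as calm as fixed ones. Otherwise, give every animal the shortest window that achieves that calm.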